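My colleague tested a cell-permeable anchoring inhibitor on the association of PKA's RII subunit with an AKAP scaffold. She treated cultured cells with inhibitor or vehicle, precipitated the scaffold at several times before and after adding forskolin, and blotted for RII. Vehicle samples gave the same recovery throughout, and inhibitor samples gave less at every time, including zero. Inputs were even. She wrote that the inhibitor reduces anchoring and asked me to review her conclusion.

The flat vehicle time course is the telling detail, because it shows that forskolin leaves this complex intact. Had stimulation stripped RII from the scaffold, an inhibitor might have prevented the loss and left more complex than vehicle. Here there is no release to prevent, and binding is already lower at rest.

Her conclusion stands. She should divide RII by precipitated scaffold, scale to unstimulated vehicle, and compare treatments at matching times across at least three independent experiments. She can report the decrease as reduced anchoring.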